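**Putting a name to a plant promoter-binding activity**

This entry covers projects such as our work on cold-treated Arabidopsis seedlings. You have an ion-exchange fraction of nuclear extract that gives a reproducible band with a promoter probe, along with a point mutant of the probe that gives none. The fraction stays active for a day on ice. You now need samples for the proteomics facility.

1. Adjust to gel-shift salt and titrate poly(dI-dC), starting near 15 µg/mL. Cleaner fractions need less competitor.
2. Prepare two portions each of wild-type and mutant beads, matching DNA loading. You need two rounds because one can leave the factor hidden among sticky proteins and present in the control.
3. Rotate half the fraction with mutant beads (sample) and half with wild-type beads (control) for an hour at 4 °C. This preclears both and depletes the control of factor.
4. **Keep both supernatants and incubate each with fresh beads of the opposite type.** This is the essential step, since only the sample still has much factor to capture.
5. Assay saved supernatant aliquots, because the method has had little testing. If the control remains active, repeat round one for both halves. If mutant beads or the incubations remove much activity, choose another method.
6. Wash the final beads alike and elute stepwise, since release may require 1 M KCl. Submit the active eluate and corresponding control.
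7. Rank hits by spectra and distinct peptides, because contaminants remain. Test the leaders together too, as subunits may be inactive alone.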